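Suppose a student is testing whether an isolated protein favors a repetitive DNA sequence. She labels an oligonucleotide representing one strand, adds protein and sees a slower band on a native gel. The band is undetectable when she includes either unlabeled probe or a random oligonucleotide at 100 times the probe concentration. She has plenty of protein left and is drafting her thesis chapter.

**1. Has she shown that binding is nonspecific?**

No. When probe saturates a limited amount of protein, about 1/(1 + x/r) of the signal survives, where x is competitor excess and r is how many times more weakly the competitor binds. Setting x to 100 and r to 10 leaves 9%, which is easily overlooked.

**2. Would carefully titrating the random competitor settle the matter?**

It would compare only those two DNAs. The protein could strongly favor the complementary strand or the duplex, and neither is in her tubes.

**3. What should she do with the remaining protein?**

She should measure binding directly to both individual strands, the duplex and scrambles matched in length and composition. Using surface plasmon resonance with equal, low DNA loading, she can fit equilibrium responses at protein concentrations P to R = Rmax × P/(Kd + P). Her chapter should give ratios of apparent dissociation constants (Kd), with lower bounds where binding is too weak to fit. Even a large preference would not establish targeting in cells.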